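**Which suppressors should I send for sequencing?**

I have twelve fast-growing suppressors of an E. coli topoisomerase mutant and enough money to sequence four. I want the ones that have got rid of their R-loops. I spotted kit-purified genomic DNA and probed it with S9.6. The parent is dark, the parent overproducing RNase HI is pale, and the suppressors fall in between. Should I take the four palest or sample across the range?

**Best answer:** Redo the ranking first. S9.6 also binds double-stranded RNA, which can survive the kit's RNase A. That RNA can build up in the mutant and fall with RNase HI overproduction, so your pale control does not establish what you ranked.

Digest two 300 ng aliquots per strain with 2 units of RNase III each, adding RNase H to one. After three hours at 37°C, clean up and blot together. Check that the double digest is nearly blank, subtract it from its partner, and sequence the suppressors with the smallest differences.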